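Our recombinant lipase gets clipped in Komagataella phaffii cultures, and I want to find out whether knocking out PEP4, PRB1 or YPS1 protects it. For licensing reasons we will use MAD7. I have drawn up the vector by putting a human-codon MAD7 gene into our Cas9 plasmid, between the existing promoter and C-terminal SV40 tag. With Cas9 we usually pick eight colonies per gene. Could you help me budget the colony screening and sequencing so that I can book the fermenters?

Hold off on booking, because your budget depends on an editing rate that this vector may not deliver. The SV40 nuclear localization signal (NLS) serves Cas9 well, but with MAD7 in this yeast it often leaves disruption at a few percent. The NLS from the yeast's own Set7 protein can raise that tenfold or more.

1. Redraw the reading frame as a start codon, human-codon MAD7, one C-terminal Set7 NLS and a stop codon.
2. Build the SV40 version too, and ideally pair both signals with several coding sequences, since the choices interact. The evidence for Set7 rests on one guide, locus and promoter, so check it yourself. Do not count on yeast codon optimization, which often abolishes editing.
3. Express guides with the developer's E. coli scaffold, flanked by ribozymes. Choose at least two 21-nucleotide spacers per gene, beside protospacer adjacent motifs beginning with three thymines.
4. Target GUT1 first, and score 40–70 random transformants per construct for poor growth on glycerol. Record colony yield, because a drop may signal toxicity.
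5. Take the best construct to your three protease genes and estimate the disruption frequency, p, at each. It may be far below the GUT1 value.
6. Budget ln(0.05)/ln(1−p) colonies, rounded up, for a 95% chance of at least one hit. You need four at 60% but 74 at 4%, where your usual eight would miss about seven times in ten.
7. Sequence the candidates and keep confirmed frameshifts. Allow for roughly a third of edits being in frame, which could leave an active protease and mislead your lipase comparison.

Book the fermenters once those strains are confirmed. Leave time for replacement guides as well, because even a good MAD7 construct is less dependable across genes than Cas9.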